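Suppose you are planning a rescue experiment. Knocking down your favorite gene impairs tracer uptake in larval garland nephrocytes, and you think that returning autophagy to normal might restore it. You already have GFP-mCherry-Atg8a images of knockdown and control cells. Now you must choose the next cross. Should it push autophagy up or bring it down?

That choice depends on reading the images in the right direction. These cells seemingly consume the reporter so fast that puncta and mCherry become untrustworthy, and scoring them could send you toward the opposite cross. Instead, divide each animal's background-corrected, whole-cell GFP by the control average. With equal reporter production, dimmer suggests excess autophagy, so try restraining it. Brighter suggests too little, so try stimulating it. Laboratories haven't all agreed here, so first see for yourself that silencing Tor dims the cells and silencing Atg5 brightens them.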